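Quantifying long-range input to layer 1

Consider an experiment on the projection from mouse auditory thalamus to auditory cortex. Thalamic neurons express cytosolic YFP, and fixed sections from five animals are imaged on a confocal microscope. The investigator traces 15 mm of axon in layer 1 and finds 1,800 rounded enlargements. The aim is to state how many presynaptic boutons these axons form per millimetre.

Simple division gives 120 varicosities per millimetre. Two things separate this from bouton density. An enlargement may be a hollow thickening or merely house a mitochondrion, and a synapse may occur without any enlargement. Neither careful scoring nor filtering by size removes these problems. The appropriate estimate is

bouton density = (p/s) × varicosity density,

where p is the proportion of varicosities that are synaptic and s is the proportion of presynaptic sites found optically.

Neither is a constant. As a rough guide, p may be six in ten for some corticocortical axons and nine in ten for some thalamic ones, while anything from a few percent to a quarter of synapses may lie between swellings. The evidence is sparse and varies among laboratories, and the effect of pathway has not been separated from that of defining swellings by light or electron microscopy (EM). A thalamic origin therefore does not justify adopting the higher p. Check it directly.

To calibrate, image the axons together with labelled vessels, then obtain an EM volume of the same tissue at least 40–50 µm in each dimension. Use vessel forks to fit an affine registration. At an axon's predicted location, trace all profiles crossing a 5 µm box and eliminate those wandering over 5 µm from its course. One typically survives after about 40 µm, although parallel axons probably require more. Confirm it against varicosity positions marked independently, which then serve as landmarks for nearby axons. Audit the light tracings as well, since mistakes are common even with about 1% labelling.

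Next, classify every optical varicosity to obtain p, and examine the connecting shafts to obtain s. The final interval should combine their uncertainties with resampling of axons or animals.

Where calibration is impractical, present the raw value with an explicit sensitivity range. Assumed values of 0.6–0.95 for p and 0.7–0.95 for s would give about 75–165 boutons per millimetre. The raw count is thus not necessarily an upper limit.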